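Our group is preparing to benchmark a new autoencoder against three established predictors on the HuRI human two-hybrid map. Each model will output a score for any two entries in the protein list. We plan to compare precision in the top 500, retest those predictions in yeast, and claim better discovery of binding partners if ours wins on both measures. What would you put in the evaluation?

You could win on both measures while finding almost no partners. On HuRI, a neural network can rank among the best with a top list made almost wholly of self-pairs. The likely reason is that these are positive roughly forty times as often as other pairs, although models also differ in algorithms and inputs.

Start by tabulating self-pairs in all four top lists. Give both base rates as well: S/N for S self-interactions among N proteins, and E/[N(N−1)/2] for E other interactions.

Then run two comparisons. For partners, mask the diagonal and training pairs, remove held-out self-interactions, refill each top 500, and recompute precision and precision-recall area. Include a baseline that multiplies the proteins' training degrees. For self-pairs, use random and degree-ranked baselines, since self-interactors in this map average about three times as many interactions as other proteins.

Retest from the masked lists with positive and random references. Report positives/(positives + negatives) by pair type, with counts and confidence intervals, and list failures and autoactivators separately. Claim better partner discovery only if your lead holds off the diagonal.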